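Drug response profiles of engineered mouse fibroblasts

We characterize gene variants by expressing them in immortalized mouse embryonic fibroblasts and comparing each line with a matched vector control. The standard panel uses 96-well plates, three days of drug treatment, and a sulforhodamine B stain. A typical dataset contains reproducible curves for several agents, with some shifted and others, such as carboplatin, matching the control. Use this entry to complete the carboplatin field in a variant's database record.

Do not enter "unchanged" on the strength of the standard panel. Carboplatin acts slowly, and an early stain probably counts arrested, dying cells together with survivors. Some differences do show by day three, but others, even of around tenfold, can be missed. Reproducibility and shifts with other agents do not establish that the exposure was sufficient.

1. Prepare parallel 72-hour and 120-hour plates of variant and vector cells in at least three independent experiments. This is the essential step, because it gives delayed death time to register.
2. Find a density at which untreated wells still grow on the final day, since confluence distorts the comparison. Start with 2,500 to 5,000 cells per well and go lower for fast-growing fibroblasts.
3. Fix one extra plate at dosing to provide a starting signal.
4. Include lower concentrations than the panel uses, because IC50s generally drop with longer treatment.
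5. Scale each line to its own untreated wells at each readout, then compute IC50(variant)/IC50(vector). Derive confidence intervals from per-experiment log ratios, since the experiment is the independent unit.
6. Compare GR = 2^[log(T/T0)/log(U/T0)] − 1 between lines, using the treated (T), untreated (U) and starting (T0) signals. A gap that vanishes on this scale may reflect unequal growth.
7. Verify any time-dependent ratio with a second endpoint, because protein mass does not measure death directly. Use late PARP and caspase-3 cleavage, or colony formation after washout for lasting survival. A washout arm also helps separate extra drug exposure from extra waiting.
8. Record each ratio with its duration so that readers know its limits. If both comparisons overlap, enter "No effect was detected at 72 or 120 hours." If only panel data exist, state that longer exposures were not tested.

The basis for this precaution is narrow, and applying it to fibroblasts is an inference. Treat 120 hours as a starting point and use the paired plates to see whether timing matters for your line.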